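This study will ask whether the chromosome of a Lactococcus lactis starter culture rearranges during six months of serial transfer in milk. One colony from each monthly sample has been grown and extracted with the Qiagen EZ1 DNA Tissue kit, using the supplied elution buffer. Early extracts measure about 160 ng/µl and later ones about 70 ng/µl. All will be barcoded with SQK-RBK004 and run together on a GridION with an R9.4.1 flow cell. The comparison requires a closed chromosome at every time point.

Each library will start from 2 µl of extract and 5.5 µl of nuclease-free water, giving about 320 ng for early samples and 140 ng for late ones. We accept missing the kit's 400 ng target because roughly 125 ng can suffice for closure. No routine purification is planned.

Equalising inputs at 400 ng would require 2.5 µl of early extract and 5.7 µl of late extract. More than 2 µl of EZ1 eluate is reported to inhibit the preparation, with sodium azide as the suspect. Later samples would receive the most buffer, so a technical loss of assembly quality could resemble change over time.

We will tabulate eluate volume, mass, coverage and read lengths by barcode. The coverage goal is at least 50×. Coverage below about 30×, mean length below 2 kb or read N50 below 3.2 kb will be flagged. Chromosomes that Flye leaves open will go through a second assembler before structural comparison.

Because the inhibition is unconfirmed, one extract will also be barcoded at 2, 4 and 6 µl, alongside a bead-cleaned control.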